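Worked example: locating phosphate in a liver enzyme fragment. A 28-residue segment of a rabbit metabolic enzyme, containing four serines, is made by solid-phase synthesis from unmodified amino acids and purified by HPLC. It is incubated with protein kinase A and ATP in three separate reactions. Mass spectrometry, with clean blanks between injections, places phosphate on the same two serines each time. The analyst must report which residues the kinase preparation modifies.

Report both serines as targets of the kinase preparation, after the usual check of the localising fragment ions. Extra caution is needed when a substrate is purified from bacteria, because it may bring phosphate or contaminating kinases with it and give sporadic sites without added enzyme. Attribution then requires a reproducible rise over replicated substrate-plus-ATP controls. How often that happens is unsettled, so check any expressed batch you use. This peptide, however, was assembled chemically and never passed through a cell, and the blanks exclude carryover. The straightforward reading therefore holds.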